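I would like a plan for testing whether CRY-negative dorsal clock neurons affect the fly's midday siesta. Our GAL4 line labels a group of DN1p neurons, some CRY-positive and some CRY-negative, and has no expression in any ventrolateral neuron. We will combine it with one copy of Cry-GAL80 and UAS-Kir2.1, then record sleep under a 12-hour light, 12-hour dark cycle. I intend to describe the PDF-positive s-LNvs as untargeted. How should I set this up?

Your description of the s-LNvs is right. They become a concern when a driver is active in them and Cry-GAL80 is expected to switch it off. With DvPdf-GAL4, for example, one copy represses the fifth s-LNv and the CRY-positive LNd but leaves the PDF-positive s-LNvs expressing. Your line has no ventrolateral expression, so those cells contain no GAL4 that could escape repression. You can use the ordinary design.

1. Cross the stocks to obtain flies with one copy each of the driver, Cry-GAL80 and UAS-Kir2.1. Also produce driver plus UAS-Kir2.1 flies without GAL80, to show the effect of silencing the whole group.

2. Prepare controls lacking the driver and controls lacking the effector, in a matched genetic background. Raise all groups at the same temperature and density.

3. Document the DN1p pattern as you would for any intersection. Image a GFP reporter with and without Cry-GAL80, using a CRY co-stain and identical, non-saturating settings. This identifies the dorsal cells to which your conclusion will apply.

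4. Load age-matched flies of one sex into activity monitors, spreading the genotypes across monitors. Let them settle for two days, and then record at least three full days.

5. Score sleep as periods of five or more minutes without activity. Define the midday window in advance, exclude flies that die, and average across days so that each fly contributes one value.

6. Compare each silenced group with both of its controls, and repeat with independent crosses. A siesta change that persists with Cry-GAL80 supports a role for the DN1p neurons that remain labeled in step 3.

Pdf-GAL80 would have nothing to repress in the s-LNvs here. Leave it out, report those neurons as untargeted, and start the crosses.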